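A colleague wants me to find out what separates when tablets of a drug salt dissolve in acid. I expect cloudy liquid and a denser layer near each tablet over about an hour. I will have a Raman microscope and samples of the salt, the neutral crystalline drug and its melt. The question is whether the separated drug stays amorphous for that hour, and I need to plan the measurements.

The usual approach is to find droplets and check one band against the melt, but crystalline material can pass either test. A form I have no reference for can share the melt's band. Round particles can also hold crystals, which probably grow within droplets without disturbing their outline.

So my effort belongs in whole spectra and an independent look for order. I'll draw wet aliquots as soon as clouding starts, at about 20 minutes and at the hour. I'll sample the layer beside the tablet separately, since the surrounding liquid cannot speak for it.

For each particle, I'll compare the full spectrum with all three references, making sure to cover 2850–3100 cm⁻¹. Then I'll cross the polarizers and rotate that same particle. If a melt-like marker comes with birefringence, or with additional or sharper peaks, I'll abandon the marker and get a powder pattern.

I'll tell my colleague that the drug stays amorphous in this acid only if both locations, early and late, match the melt completely and show no order.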